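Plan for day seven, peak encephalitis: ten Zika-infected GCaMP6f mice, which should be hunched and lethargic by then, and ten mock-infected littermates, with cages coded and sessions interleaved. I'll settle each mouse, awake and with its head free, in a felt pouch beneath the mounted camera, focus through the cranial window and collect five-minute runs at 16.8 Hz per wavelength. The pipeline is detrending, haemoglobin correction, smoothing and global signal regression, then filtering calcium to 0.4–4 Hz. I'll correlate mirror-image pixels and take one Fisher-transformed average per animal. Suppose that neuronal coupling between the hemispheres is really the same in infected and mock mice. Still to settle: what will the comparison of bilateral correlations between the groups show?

If coupling is identical, I'd expect matching correlations only if both groups are measured equally well. The camera is mounted, but the head is free, and a felt pouch won't hold a skull still. My analysis needs each pixel to stay on the same patch of cortex, with the midline fixed. A few tenths of a millimetre would shift vessels across pixels, and an awake mouse can easily move its head by several millimetres, changing focus and illumination too. Those intensity changes can swamp calcium signals of a few percent.

Would that affect both groups equally? Lethargic infected mice should sit fairly still, while healthy mocks will sniff, groom and turn. Measurement error therefore follows infection status, and coding or interleaving won't balance it.

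I can't count on the pipeline either. It has no registration or motion rejection, and head movements fall well within 0.4–4 Hz. Global regression removes a shared time course but cannot realign anatomy. Haemoglobin correction may add artefacts when the head moves between wavelengths. Nodding can inflate bilateral correlations by changing both sides together, but with unrestricted turning and sideways movement, I expect the main effect to be that mirror pixels stop sampling matching regions.

So the comparison will probably show a spurious group difference, most likely lower and more erratic correlations in mocks, making infected mice look more strongly connected. Some mock runs may be unusable, and the direction could reverse if symmetric artefacts dominate. I'd attach a headplate or use a window that can be clamped, habituate the mice to fixation before infection, then register frames, reject movement and compare equal amounts of quiet wakefulness. Software alone is unlikely to rescue recordings from a freely moving head.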